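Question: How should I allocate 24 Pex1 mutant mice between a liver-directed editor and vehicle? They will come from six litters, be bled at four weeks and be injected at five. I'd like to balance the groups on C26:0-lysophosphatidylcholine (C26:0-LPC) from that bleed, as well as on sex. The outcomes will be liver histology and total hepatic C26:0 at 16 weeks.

Best answer: A single lipid species appearing beside a total makes me ask whether one is standing in for the other. Pools with separate turnover can respond differently, and after liver correction C26:0-LPC can remain high while total hepatic C26:0 recovers. To mislead you, though, it must be read as a response to treatment. Your sample precedes injection, so nothing the marker does afterwards can affect the allocation.

Use ordinary blocked randomization. Within each sex, rank the mice by baseline value and pair neighbours, preferring littermates where values are close. Randomly assign one of each pair to the editor, and include pair as a block in the analysis.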